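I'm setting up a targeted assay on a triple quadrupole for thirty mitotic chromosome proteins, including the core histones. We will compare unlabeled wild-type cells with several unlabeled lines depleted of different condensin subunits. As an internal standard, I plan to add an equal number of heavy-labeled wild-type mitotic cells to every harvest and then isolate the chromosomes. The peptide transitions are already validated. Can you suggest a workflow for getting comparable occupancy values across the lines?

Add your standard as purified chromosomes, matched by DNA. Sturdy wild-type chromosomes cannot report losses that affect only weakened ones, so spiking in cells could make your whole panel read low, perhaps by half. Targeted detection does nothing to prevent this, and dividing by H4 alone may distort proteins that also co-purify as background.

1. Harvest at roughly 80% mitotic cells, and isolate each line and the heavy standard separately. Pool about three preparations of each.
2. Read DNA concentrations with PicoGreen on SDS-free aliquots diluted into the linear range.
3. Give every assay tube DNA mass m of sample and mass m of standard, using volumes of m divided by the respective concentrations. Digest them together.
4. Confirm that light/heavy ratios, R, are about one for all core histones, then calculate log2(R_protein/R_H4). Compare each line with unlabeled wild type.

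Fragility has only been inferred in one cell line and may vary by subunit, so track DNA recovered per mitotic cell. Verify small differences with new pools and important ones by imaging whole cells.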